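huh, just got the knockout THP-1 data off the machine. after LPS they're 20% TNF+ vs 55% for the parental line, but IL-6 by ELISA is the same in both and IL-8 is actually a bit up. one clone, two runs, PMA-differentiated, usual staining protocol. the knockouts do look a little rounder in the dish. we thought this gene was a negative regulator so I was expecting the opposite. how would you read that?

I wouldn't read it as a reversal yet. With IL-6 intact and IL-8 up, the cells clearly sense LPS, and you're comparing a TNF snapshot with accumulated secretion. I'd consider these, in order:

- The clone may differ in its differentiation, which fits the rounder shape. THP-1 clones vary considerably even without editing. Compare CD11b, CD14 and adherence after identical PMA treatment and at least 24 hours of rest.
- TNF may peak outside your staining window. An earlier burst could still fit a negative regulator, so add brefeldin A for 0 to 2, 2 to 4 and 4 to 6 hours after LPS.
- Harvesting may be selecting different cells if the knockouts attach poorly. Pool floating and adherent cells, and check counts and viability.

The quickest check is a TNF ELISA on the supernatants you already have, provided they contained no brefeldin or monensin. Normal or high TNF points towards timing or staining, while low TNF suggests a real difference in this clone.

Before crediting the gene, confirm protein loss and test two more independent clones or a knockout pool against non-targeting controls, ideally with a rescue. Include LPS at 1, 10 and 100 ng/mL, because a saturating dose can hide the loss of a negative regulator. If low TNF survives all that, it's worth pursuing.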